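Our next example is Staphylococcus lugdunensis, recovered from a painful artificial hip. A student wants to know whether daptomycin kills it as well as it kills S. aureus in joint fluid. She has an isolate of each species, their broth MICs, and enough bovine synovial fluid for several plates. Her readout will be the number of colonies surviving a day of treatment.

Most of us would grow both for the same time and then add drug. The flaw is that equal time need not give equal aggregate size, so an apparent species difference could partly reflect size.

Shake S. aureus in synovial fluid from 10^5 CFU/ml, at 37°C and 200 rpm, and you get 5–30 µm aggregates in around six hours. By around nine, you can see clumps. Both forms occur in infected joints. S. lugdunensis may stay smaller at six hours, but evidence is sparse, and even the S. aureus timings differ among labs. You have to look for yourself.

So what should she do? She chooses a target size, preferably from patient aspirates. She pilots both isolates in her actual plates and fluid lot, stains with SYTO 9, and measures each aggregate's widest span by confocal microscopy at several times. Then she doses each culture when it reaches the target, taking dispersed counts then and 24 hours later. Before making any general claim about daptomycin, she repeats this with visible clumps, provided her isolates form them.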